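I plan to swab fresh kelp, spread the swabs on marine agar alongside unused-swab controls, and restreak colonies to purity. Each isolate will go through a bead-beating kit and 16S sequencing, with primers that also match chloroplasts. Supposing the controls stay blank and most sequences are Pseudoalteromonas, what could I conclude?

Contaminated swabs or plates would be the first objection, but blank controls would make that unlikely.

Your plan does involve rubbing a host that your primers can detect. When kelp swabs are extracted directly, damaged cells probably supply the chloroplast DNA that crowds out bacterial reads. That requires host DNA to reach the PCR, however, and your template comes from purified colonies. Chloroplasts don't grow on agar, and restreaking leaves kelp debris behind. Swabbing for culture and bead-beating isolates are both standard, so go ahead.

You could conclude that living Pseudoalteromonas was present on the kelp, and that it dominates your collection under those culture conditions. Report its share of the isolates, which needn't equal its share on the blade.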